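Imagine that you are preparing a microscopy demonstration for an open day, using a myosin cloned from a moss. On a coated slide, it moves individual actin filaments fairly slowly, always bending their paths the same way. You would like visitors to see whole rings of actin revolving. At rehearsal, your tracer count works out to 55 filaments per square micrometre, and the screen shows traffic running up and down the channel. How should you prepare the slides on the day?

Fifty-five is the number that should catch your eye. Actin begins moving collectively at around five to twenty filaments per square micrometre, and rings form best near that onset. Extra filaments apparently reinforce the lanes laid down when you filled the channel, so few can curve away and close a loop. Merely starting earlier may leave your visitors watching lanes.

So thin the carpet to about fifteen. Use enough myosin that curvature has levelled off, then try 2.4 micromolar filamentous actin with a little tracer. Bind it without ATP, wash, and divide the tracer count by the area and by the labelled fraction. Then add ATP, leaving out methylcellulose.

A fast motor needs about ten minutes, but give your slow one sixty to ninety. If lanes persist, reduce the actin and check your wash. If filaments circle alone, add more.

Fifteen is borrowed from a different myosin, and yours may curve too weakly to make rings at all, so rehearse with several loadings first.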